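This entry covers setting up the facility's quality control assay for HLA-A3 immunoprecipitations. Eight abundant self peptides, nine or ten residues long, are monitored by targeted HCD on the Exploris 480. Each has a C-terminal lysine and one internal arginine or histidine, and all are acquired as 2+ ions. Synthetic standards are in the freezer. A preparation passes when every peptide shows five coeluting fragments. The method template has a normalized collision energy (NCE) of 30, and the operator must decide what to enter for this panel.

Keep the template's energy and build the assay in the ordinary way.

1. Compare each precursor's charge with its total of arginines, lysines and histidines, leaving out the N-terminal amine. When the charge is greater, a spare proton probably eases backbone cleavage, and the best NCE can fall to the mid-teens even for an assay needing five fragments. Here, two charges are matched by two basic residues, so that condition is absent.

2. Enter NCE 30 for all eight targets. Precursors whose protons are all held by basic side chains normally start at 26 to 30. Halving the energy would risk leaving these ions largely unfragmented.

3. Run the standards by LC-MS on the assay gradient. This supplies retention times and confirms that 2+ is the dominant charge under real conditions. Check that coeluting targets do not share an isolation window, because their fragments would be mixed.

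4. Select at least five fragments per peptide, each three or more residues long. Leave out precursor-derived ions, which, like very short fragments, say little about identity. Do not raise the energy merely because some precursor survives, since that can cost long fragments.

5. Record reference spectra at NCE 30. Relative fragment intensities change with energy, so references and samples must be acquired at the same setting.

6. Run a blank and then a preparation known to be good. The blank reveals carryover from the standards. The preparation confirms that the fifth strongest fragment of each peptide is clearly detectable in a real matrix, after which the assay can enter routine use.

7. Repeat the count whenever a peptide or charge state is added, because it applies to each precursor separately. It gives a starting point and does not guarantee the exact optimum. Individual tuning can still help a target near the detection limit, but this abundant panel gives no reason to delay for it.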